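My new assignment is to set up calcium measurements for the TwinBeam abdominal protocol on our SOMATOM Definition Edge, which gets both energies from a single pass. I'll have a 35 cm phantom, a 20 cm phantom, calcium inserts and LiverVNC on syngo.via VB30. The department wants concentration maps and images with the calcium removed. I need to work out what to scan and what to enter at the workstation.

These data come from one X-ray beam passing through a filter made of two different metals, so that its halves have different spectra. The spectra are fairly close together, which puts calcium's dual-energy ratio near one and makes the decomposition very sensitive to that number.

LiverVNC's default iodine beam-hardening correction is therefore my main concern. It assumes a head-sized ratio and makes a size adjustment suited to iodine. In sequential abdominal scans, that costs about a fifth of the calcium. With a split filter, virtual non-calcium values can hit the bottom of the HU scale if I enter a head-derived ratio, or the top if I enter a body-derived one. Extra dose won't cure it.

First, I'll turn the correction off, even for the small phantom, where split-filter values can still be tens of HU out with it on.

Second, I'll scan inserts covering 50–300 mg/ml in each phantom with the TwinBeam protocol and fit low-energy HU against high-energy HU. I expect slopes near 1.19 at 20 cm and 1.14 at 35 cm. The sequential ratio moves the other way, from 1.52 to 1.57, so I can't borrow its trend. Swapping my two ratios would cost roughly 200 HU at high concentrations.

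Third, I'll make a separate scan of 50, 100 and 300 mg/ml inserts with a calcium-free control of the same base material. I'll read that control in the mixed image, where decomposition can't have altered it, and see whether the virtual non-calcium values match it within a tolerance chosen in advance. If they don't, I won't release the settings.

My scanner, software and phantom sizes are the ones for which this fix is established, and I'll tell the department that patients may measure less accurately. Once the check passes, I'll save an abdominal profile with the correction off and the 35 cm split-filter ratio.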